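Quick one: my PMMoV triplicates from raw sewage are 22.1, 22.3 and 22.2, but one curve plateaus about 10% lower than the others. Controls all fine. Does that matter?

No, that doesn't matter. Your triplicates span only 0.2 cycles and the controls are fine, so keep all three and use the mean of 22.2.

Ct is measured early, during exponential amplification, whereas the plateau reflects how the reaction runs out and how much light is collected from that well. Small differences in volume, sealing or optics can easily shift it by 10% without affecting quantification.

As long as the curve has the usual shape and your threshold sits well below the plateau, there is nothing to repeat.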